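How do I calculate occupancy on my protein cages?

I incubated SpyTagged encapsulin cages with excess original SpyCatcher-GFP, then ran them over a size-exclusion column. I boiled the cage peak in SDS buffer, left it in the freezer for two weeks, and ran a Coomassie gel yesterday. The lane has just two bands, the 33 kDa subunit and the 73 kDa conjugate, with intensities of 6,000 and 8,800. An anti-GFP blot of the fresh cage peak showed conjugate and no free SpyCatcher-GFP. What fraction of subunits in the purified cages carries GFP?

Two bands like these arise when only some of the subunits in a cage react. SDS takes the cage apart, but the SpyCatcher/SpyTag bond survives, so decorated subunits run above bare ones. Your gel can be read in the usual way, and it gives about 40%.

Storage deserves a thought when a boiled sample still contains both unreacted partners. Limited evidence suggests that coupling can continue in such tubes, possibly because some SpyCatcher refolds, and this inflates the result. Those samples should be run immediately or have their storage checked against a fresh aliquot. Your column, however, removed the free SpyCatcher-GFP before denaturation, as the blot of the fresh peak confirms. The bare subunits had nothing left to react with, so the two weeks in the freezer give you no reason to repeat the experiment.

1. Check that neither band is saturated and that the loading is within the linear range of your stain and imager.
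2. Subtract the local background from each band, if your numbers do not already allow for it.
3. Divide each intensity by the molecular mass, because Coomassie signal roughly follows protein mass and the heavier conjugate would otherwise be overcounted. The conjugate gives 8,800/73, or about 121, and the bare subunit gives 6,000/33, or about 182.
4. Calculate the coupled fraction as (C/Mc)/(C/Mc + U/Mu), where C and U are the conjugate and bare subunit intensities and Mc and Mu are their masses. Here that is 121/(121 + 182), or about 0.40.
5. Repeat the measurement on replicate lanes to see how much the densitometry varies.

Report that approximately 40% of the subunits in the purified cages carry GFP. Proteins differ somewhat in how much dye they bind, so treat this as an estimate and do not quote decimal places.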